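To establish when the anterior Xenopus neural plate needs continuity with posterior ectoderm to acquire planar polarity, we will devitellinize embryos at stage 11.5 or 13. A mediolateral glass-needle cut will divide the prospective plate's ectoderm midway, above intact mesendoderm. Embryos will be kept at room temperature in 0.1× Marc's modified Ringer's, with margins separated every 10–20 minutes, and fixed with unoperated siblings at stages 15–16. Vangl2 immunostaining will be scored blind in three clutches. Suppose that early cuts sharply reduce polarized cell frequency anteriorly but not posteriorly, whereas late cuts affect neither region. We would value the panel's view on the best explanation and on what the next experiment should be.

The pattern suggests that the anterior plate needs something from behind it early on, but wounding offers two alternatives.

One is that the anterior tissue never becomes neural. To explain a sharp loss of polarity, much of it would have to change fate. By stage 11.5, however, neural induction is well under way, and the intact mesendoderm continues to supply signals from beneath. Wholesale failure is therefore unlikely, and Sox2 or Sox3 staining would readily confirm that.

The other is injury, since early wounds are reopened for longer in dilute saline. But the posterior margin endures the same treatment and still polarizes, which argues against general damage. It does leave open whether the cut blocks a molecular signal or releases tension, since both depend on continuity.

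The best explanation is that a polarizing influence travels forward within the plane of the ectoderm, with continuity needed after stage 11.5 but dispensable by about stage 13. Underlying mesendoderm alone is insufficient, and later maintenance does not need the connection.

Next I would test whether the likely source, the dorsal blastopore lip, can instruct direction. Graft labelled lip into the anterior plate at about stage 12, using ventral ectoderm grafts and slit-only embryos as controls. Score host cells beside the graft, where a new axis is easiest to see, and use mosaic tagged Vangl2 and Prickle3 to establish direction. Reorientation specifically around the lip would show an instructive cue rather than a merely permissive need for intact tissue.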